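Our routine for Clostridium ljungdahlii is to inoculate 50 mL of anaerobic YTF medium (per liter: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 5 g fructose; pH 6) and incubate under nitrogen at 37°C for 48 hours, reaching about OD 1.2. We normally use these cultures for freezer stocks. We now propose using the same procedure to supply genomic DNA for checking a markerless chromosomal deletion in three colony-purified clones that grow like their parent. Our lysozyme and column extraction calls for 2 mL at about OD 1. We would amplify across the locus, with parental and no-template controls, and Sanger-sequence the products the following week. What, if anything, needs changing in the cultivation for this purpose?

A culture grown for freezer stocks must supply viable cells of the right strain. For genotyping, it must supply enough cells, in a state that yields amplifiable DNA representative of the clone.

Quantity is ample. The extraction calls for 2 mL at OD 1, equivalent to about 1.7 mL at OD 1.2, so a 50 mL culture provides roughly thirty times the requirement. The clones grow like their parent, so the same incubation should serve for all four strains.

Culture age could matter, because cells at 48 hours may be entering stationary phase in medium acidified by acetate, which can reduce lysis efficiency or DNA length. That would be a concern for recovering very long molecules. Here, however, the harvest density is close to the one specified, and PCR needs only nanograms of template spanning one locus. Even assuming just 10⁸ cells per mL, at roughly 5 fg per chromosome, the sample contains nearly a microgram of DNA. Ten percent recovery would support many reactions.

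Medium carryover is similarly limited. Pelleting and column washing remove salts, cysteine and fermentation products, and any residual DNA from yeast extract should not be amplified by locus-specific clostridial primers. Growth on fructose under nitrogen changes metabolism relative to growth on gas, but the assay reads only chromosomal sequence.

Finally, the absence of selection does not endanger the genotype. A completed markerless deletion needs no antibiotic for its maintenance, and the clones have been colony-purified. The parental control identifies the undeleted product, while the no-template control reveals reagent contamination. Purified DNA and PCR products readily tolerate a week of ordinary frozen storage.

Nothing in the cultivation needs changing. Grow the three clones and their parent by the existing routine and proceed with the extraction as planned.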